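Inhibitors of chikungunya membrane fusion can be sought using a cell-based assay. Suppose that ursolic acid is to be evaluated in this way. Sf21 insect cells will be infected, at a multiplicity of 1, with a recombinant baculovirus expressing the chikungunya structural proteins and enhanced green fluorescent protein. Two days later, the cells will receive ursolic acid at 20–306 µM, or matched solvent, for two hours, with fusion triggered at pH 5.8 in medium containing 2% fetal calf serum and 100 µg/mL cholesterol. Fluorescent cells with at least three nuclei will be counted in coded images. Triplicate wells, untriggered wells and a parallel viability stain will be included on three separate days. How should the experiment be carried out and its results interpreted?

I am counting fused green cells, whatever fused them, so what would I see without chikungunya proteins? Baculovirus GP64 is also an acid-triggered fusogen, but it generally needs about pH 5.5 or below. At 5.8, with cholesterol supporting chikungunya E1, it should contribute little. I would verify the final pH and confirm this with an EGFP-only baculovirus.

I also wonder what could remove syncytia without specifically blocking fusion. Ursolic acid is poorly soluble and can damage membranes at these concentrations. Two hours limits the toxicity, and the viability stain should reveal it, but I would inspect the upper doses for precipitate and detached cells.

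I would run the assay as planned, keeping cell density, solvent and cholesterol constant and adding the compound just before and during acidification. I would subtract the untriggered counts, then calculate inhibition as one minus the treated-to-solvent ratio. Solvent wells should show plentiful syncytia, with few in untriggered wells. A dose-dependent fall with preserved viability and green cell numbers would indicate inhibition of chikungunya envelope-mediated fusion, though not necessarily direct binding to E1. I would fit an IC50 using only soluble, non-toxic doses.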